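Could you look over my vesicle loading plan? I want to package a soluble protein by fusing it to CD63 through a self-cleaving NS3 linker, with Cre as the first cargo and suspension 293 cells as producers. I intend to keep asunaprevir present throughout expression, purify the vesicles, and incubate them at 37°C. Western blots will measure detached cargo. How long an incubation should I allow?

Your protease would be blocked for the whole of production, leaving all the cutting to be done after purification. Cleavage stalls in isolated vesicles. You would collect almost entirely tethered Cre, and even 72 hours of warming would release no appreciable extra. Drug-free production yields cleaved Cre along with some fusion.

Transfect in serum-free medium without asunaprevir and harvest at 48 hours. Isolate at 4°C by differential centrifugation, iodixanol flotation and a PBS wash, then use the vesicles fresh or keep them at −80°C.

Blot cells and vesicles, looking for cleaved Cre near 38 kDa. A small culture with 3 µM asunaprevir will mark the fusion near 100 kDa. Include unanchored Cre too, which should appear only in cells.

The outcome for later cargoes is not established. For each, compare equal amounts of vesicles made with and without drug, before and after warming, and keep a treatment only if it increases cleaved cargo over the drug-free, unwarmed sample. For Cre, drop both the inhibitor and the incubation.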